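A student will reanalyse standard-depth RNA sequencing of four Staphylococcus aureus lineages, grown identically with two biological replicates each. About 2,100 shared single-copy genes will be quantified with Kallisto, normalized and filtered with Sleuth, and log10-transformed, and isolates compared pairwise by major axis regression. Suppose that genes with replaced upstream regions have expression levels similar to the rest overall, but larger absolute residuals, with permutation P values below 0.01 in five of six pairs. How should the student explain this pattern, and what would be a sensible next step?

Let's draw one isolate's log expression against another's, with the major axis running through the cloud. A gene's residual tells us how far it departs from the overall relationship between those isolates. Our genes with replaced upstream regions sit at similar positions along the line but scatter farther from it. That would fit new promoters or regulatory sites raising expression in some genes and lowering it in others.

Could we get that scatter from measurement noise? Weakly expressed genes are noisier on a log scale, so we would worry if the replaced group were concentrated at low counts. But their expression is similar to the rest, and the lowest counts have been filtered out, so that is an unlikely explanation.

We might also wonder whether replacement extends into the coding sequence, so that divergent reads are lost against a single reference. Kallisto needs exact matching stretches, usually 31 bases, but shared S. aureus genes typically differ by only a percent or two, and most reads will still be assigned. We would need much greater divergence across many of these genes to generate the pattern. Using each isolate's own gene sequences handles the few exceptions.

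Finally, our six pairs reuse four lineages, so they show consistency without being six independent confirmations. One pair missing the threshold is unsurprising if it has fewer replacements or smaller effects.

So the student should say that upstream replacement is associated with greater expression divergence between lineages, without an overall shift up or down, consistent with altered cis regulation. To test causation, we would pick several genes with large residuals, confirm them by RT-qPCR, and fuse each alternative upstream region to the same reporter in one strain background. If the expression difference follows the upstream sequence, we have direct support, and a swap at the native locus would strengthen it.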